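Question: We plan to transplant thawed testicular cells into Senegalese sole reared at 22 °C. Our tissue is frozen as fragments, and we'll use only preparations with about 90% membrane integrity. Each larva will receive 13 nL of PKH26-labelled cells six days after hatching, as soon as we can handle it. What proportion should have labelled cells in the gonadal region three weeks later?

Best answer: Freezing damage is the obvious concern, and your integrity check should catch a bad thaw, though it won't reveal subtler damage.

I'd look at the timing, which is set by when the recipient can first be handled. Being ready for the needle and being ready for the graft are different things. Youth offers immature immunity, but a developing organ probably admits new cells for only a short period, so a graft can arrive too early as well as too late.

Your larvae will be about 4 mm long and still pelagic, which is too early in this species. Expect roughly one in ten to be positive, or fewer, and you might well blame perfectly good cells.

Inject at the onset of metamorphosis instead, when about a quarter of sole incorporate cells. At 22 °C that means about day 10. Examine the larvae daily as it approaches, and pick those near 5.2 mm, accepting early eye migration but leaving out any that have fully settled. Keep your dose as it is, and don't let the date slip, because by day 16 incorporation is as poor as on day 6.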